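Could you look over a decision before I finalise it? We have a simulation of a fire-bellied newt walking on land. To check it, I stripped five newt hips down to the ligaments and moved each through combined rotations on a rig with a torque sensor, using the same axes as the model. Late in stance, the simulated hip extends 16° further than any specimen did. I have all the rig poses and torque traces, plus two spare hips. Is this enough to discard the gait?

Keep the gait for now. Ordinary walking can take a hip roughly 20° past the limit measured in a few cadavers, even with a rig like yours. The evidence is thin, so check your own species before trusting that figure.

1. List each hip's endpoints, with the other two rotations at each.
2. Inspect sampling and stopping torque near the late-stance pose. A cautious stop records only how far you pushed. Try higher torques on the spares, discarding trials with loosening or tearing.
3. Find the angle to the nearest sampled pose, arccos((trace(AᵀB) − 1)/2), where A and B are the rotation matrices.
4. Leave out each hip in turn and see how far it exceeds the rest. This shows individual variation, though it misses undersampling common to all five.
5. Most importantly, compare the whole stride with bone poses from walking newts, ideally using biplanar X-ray video.

Meanwhile, report simulations with both measured and widened limits. Discard the gait if it requires overlapping bones, dislocation or poses far beyond plausible variation.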